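At about 1300 °C, a graphite furnace efficiently forms gallium fluoride, whose light absorption reveals a sample's fluorine content. A hotter furnace might seem more thorough. Instead, calcium begins to lower the reading, probably by capturing fluorine, and an overlapping signal from phosphate grows.

Polymer curing can overshoot too. Diaminopropane raises the softening temperature of acetoacetate-bearing chains until the reacting groups are roughly balanced. A large excess lowers it again, probably by forming dead-end rings. In each case, the condition that promotes the wanted process also promotes a rival, which eventually gains ground.

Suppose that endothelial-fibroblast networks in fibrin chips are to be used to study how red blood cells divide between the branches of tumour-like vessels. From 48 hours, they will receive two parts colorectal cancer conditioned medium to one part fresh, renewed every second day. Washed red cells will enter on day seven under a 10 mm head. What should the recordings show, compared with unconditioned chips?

The tempting prediction, pronounced but measurable unevenness of flow, assumes that the model improves all the way up to a forceful setting. Conditioned medium acts here as heat or linker did. It produces the desired tortuosity, but also keeps vessels sprouting and widening when they would otherwise stabilise. At two-thirds, expect extreme shapes, unreliable entry of red cells, and cultures that often detach from the walls, possibly through contraction or collapse. Empty branches could then be mistaken for tumour-like shunting.

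Use about one-third conditioned medium instead, even though half or more gives higher tumour-associated marker expression. Withdraw supplemental VEGF and FGF after 24 hours, the schedule on which this dose works, and pilot continued supplementation in both groups. Expect bulbous vessels roughly half as wide again as controls. Because the limit is qualitative and comes from one line, confirm passage of 70 kDa dextran before adding red cells, and lower the fraction if the gel detaches or dextran cannot cross.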